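Can a method recognise every member of a mixture and still get the proportions wrong? In tissue containing two malaria parasites, species-specific probes can pass their controls yet miss parasites, possibly because the target RNA is folded. Dividing each count by the sum then flatters the species that stains better.

In human genomes, the junctions of duplicated segments often attract few accurate short reads, probably because they sequence poorly. Long reads show that the DNA is there. In both cases, the tally reflects ease of detection as well as quantity.

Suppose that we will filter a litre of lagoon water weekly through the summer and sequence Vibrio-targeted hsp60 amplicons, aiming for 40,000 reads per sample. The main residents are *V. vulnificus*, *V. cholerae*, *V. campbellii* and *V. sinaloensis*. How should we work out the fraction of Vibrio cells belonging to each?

Four different targets must pass through one detection process, which need not treat them equally. The primers correspond to the probes, and total reads to the summed parasite counts, so one species' shortfall becomes another's gain.

Which species gain cannot be deduced from the analogy. On limited evidence, they are *V. vulnificus* and *V. cholerae*: either can supply almost a quarter of reads from a tenth of cells, and so be mistaken for the leading resident. Each has hsp60 on both chromosomes, but primer affinity may also contribute, so halving their reads is no calibration.

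Instead, mix counted cells of the four species equally and run the whole workflow. Calculate e = read share / cell share for each. Divide each lagoon read share by its e, then by the sum of those quotients. Test the correction on uneven mixtures, and use the remaining errors to state your uncertainty.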